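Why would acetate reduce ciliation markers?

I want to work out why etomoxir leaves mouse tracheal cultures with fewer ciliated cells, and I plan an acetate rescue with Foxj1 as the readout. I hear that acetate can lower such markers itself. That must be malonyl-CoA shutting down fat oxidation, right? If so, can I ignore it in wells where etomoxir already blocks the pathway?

**Best answer:** Acetyl-CoA and malonyl-CoA do restrain fat oxidation, but it is a leap to say that explains this effect. Ordinary cell stress could do it too, so you can't assume it vanishes under etomoxir.

The effect itself is that 5 mM acetate or citrate lowers ciliated and goblet transcripts in mouse airway cultures, even when neutralised. That could mask rescue of a real acetyl-CoA shortage.

Not every lab gets the same result, so before any metabolite work, measure Foxj1 at day 0 and with acetate, etomoxir, both, and pH- and sodium-matched vehicle. Use three or more independent cultures. If acetate suppresses it, a smaller dose is worth a try. Repeat the rescue at a tolerated dose, then check that acetyl-CoA recovers.

Also inhibit SLC25A1 and ATP citrate lyase separately, without etomoxir. Cutting cytosolic acetyl-CoA this way can reduce ciliation. If yours is unaffected, check that histone acetylation fell and try knockdown or BMS-303141 before concluding anything.

Keep the shortage hypothesis, and put acetate-only inserts on your first plate.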